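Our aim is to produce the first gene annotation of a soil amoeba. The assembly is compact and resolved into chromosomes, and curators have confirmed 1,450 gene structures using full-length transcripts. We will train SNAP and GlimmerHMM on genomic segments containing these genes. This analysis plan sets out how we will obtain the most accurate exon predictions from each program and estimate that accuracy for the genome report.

Rationale. The first setting to be fixed is the length of flanking DNA in each training segment. A shared export with the customary 1,000 bases looks harmless because the exons are unchanged. However, it can leave SNAP up to about ten points lower in exon sensitivity and specificity than 250 bases would, which can erase the gain from several times more genes. GlimmerHMM tends to stay level or improve slightly. Flanks train the intergenic model, which may explain this, but the cause is unconfirmed.

Procedure.

1. All curated genes on one chromosome will be withheld for final testing. A separate group will serve for tuning, and the rest for training.
2. The training genes will be exported with 250, 500 and 1,000 bases on each side. We will adjust exon coordinates and verify that every export retains every gene.
3. Both programs will be trained on all three exports. The six models will predict across the whole chromosomes containing tuning genes.
4. Scoring will cover only the span from each tuning gene's start codon to its stop codon, since outside predictions may be real genes. Correct exons must match at both boundaries. Sensitivity equals correct exons over reference exons, and specificity equals correct exons over predicted exons.
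5. Each program's length will be selected on exon scores. Nucleotide and whole-gene scores will be reported separately, as they need not move together.
6. Exports will stay separate unless one length suits both. If sharing is unavoidable, the program more affected by length will decide it.
7. We will check the ranking on resampled training genes, adjust finer settings, and score the test chromosome once.

Limits. Support for the expected pattern is narrow and covers only 250 to 1,000 bases. We will treat gaps of a point or two as possible noise, and repeat the comparison when curation adds genes, because the penalty can grow with the training set.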